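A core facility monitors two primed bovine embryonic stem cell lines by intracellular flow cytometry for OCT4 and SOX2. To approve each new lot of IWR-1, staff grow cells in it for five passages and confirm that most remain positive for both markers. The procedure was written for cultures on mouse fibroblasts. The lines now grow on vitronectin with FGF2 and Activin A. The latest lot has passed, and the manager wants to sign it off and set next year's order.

**1. Does the pass show that the lot is active and that the cells need it?**

It shows neither. On feeders, cells lose both markers within four to five passages without working IWR-1, so retention was informative. In the present culture, they can retain both for that long with no inhibitor at all, probably because the WNT it opposed came from the feeders. An inactive lot could therefore pass.

**2. What should the facility run?**

Grow both adapted lines on vitronectin in N2B27 containing 1% low-fatty-acid bovine serum albumin and 20 ng/mL each of FGF2 and Activin A. Divide each line among four treatments with matched solvent: no compound, 2.5 µM IWR-1, 3 µM of the WNT activator CHIR99021, and both compounds. Duplicate the IWR-1 treatments using a trusted lot. Alongside, grow cells on feeders with and without IWR-1 to confirm that marker loss is detectable.

Split the feeder-free cultures 1:5 to 1:10 every three to four days, seeding with 10 µM Y-27632. After four to five passages, compare cell yields, then fix, permeabilize and stain. Measure the double-positive fraction among single cells, excluding dead cells and mouse feeders.

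**3. How should the results guide the manager?**

On vitronectin, expect marker loss only with CHIR99021 alone. Protection from that loss is what shows the lot is active. Retention with no compound, together with loss under the activator, means the cells respond to WNT but ordinarily encounter too little to disturb them.

Findings vary among laboratories, so the facility must check its own untreated cells. If they lose markers, it should keep IWR-1 and look for leftover feeders or WNT made by the cells. Even if they hold, support for omission is only short term. Long-term stability, karyotype and differentiation capacity need verifying before the order is cut, and derivation and feeder cultures will still need the inhibitor.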